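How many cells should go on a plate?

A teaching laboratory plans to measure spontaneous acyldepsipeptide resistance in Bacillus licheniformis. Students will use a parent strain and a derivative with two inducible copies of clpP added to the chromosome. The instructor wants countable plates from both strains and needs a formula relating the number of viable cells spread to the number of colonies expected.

Let N be the viable cells plated and f the single-copy resistance frequency. The parent gives Nf colonies. If three copies mutate independently and all must be altered, the derivative gives Nf³.

That last step requires the intact copies to keep a cell susceptible. Acyldepsipeptides kill by activating a multisubunit protease, and in one engineered B. subtilis strain the requirement fails: one mutated copy appears in each resistant clone, probably because defective subunits trap normal ones. The count stays near Nf, with f about one per million. The copies also contribute unequally, since the drug induces the native one, whose mutants are the most resistant.

Whether B. licheniformis behaves likewise is not established, so estimate f for each strain as resistant colonies divided by viable cells. Use independent cultures, induce the derivative, and plate at the same multiple of each strain's minimal inhibitory concentration. Similar estimates mean masking has failed. Judge dosage from ClpP levels during exposure, and sequence every copy and promoter before attributing colonies to another gene. Start both strains at N = desired colonies divided by the parent's f.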